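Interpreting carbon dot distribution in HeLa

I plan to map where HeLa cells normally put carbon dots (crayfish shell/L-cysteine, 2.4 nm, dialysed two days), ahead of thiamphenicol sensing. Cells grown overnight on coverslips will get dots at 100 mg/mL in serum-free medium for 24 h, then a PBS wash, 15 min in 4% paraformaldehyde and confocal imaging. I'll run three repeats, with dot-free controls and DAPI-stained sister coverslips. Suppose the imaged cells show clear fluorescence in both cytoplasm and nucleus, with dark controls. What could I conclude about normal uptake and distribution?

My microscope will report where fluorescent material sits after fixation, regardless of how it entered. Dark dot-free controls make ordinary autofluorescence unlikely, and keeping DAPI on sister coverslips avoids bleed-through. Neither tells me whether the loaded cells were healthy.

The dose worries me most. At 100 mg/mL, the medium is 10% dots by weight per volume, roughly a hundred to a thousand times usual imaging doses, and the cells spend 24 hours in it without serum. Even fairly benign dots could, at that level, bind nutrients, disturb membranes and shift pH or osmolality through their surface groups and counterions. Dialysis removes small impurities but cannot fix that. Substantial injury is likely, and washing away detached cells would conceal some of it.

What would I see if healthy cells never delivered dots to the nucleus? Damaged cells would admit them freely, giving bright cytoplasm and nuclei, exactly my supposed result. A 2.4 nm dot can pass nuclear pores, so the pattern could be real, but it must first cross the plasma membrane or escape an endosome. Fixation could also redistribute dots, although I consider that secondary to the loading conditions.

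I could conclude only that dot-derived fluorescence occupies both compartments in heavily exposed, fixed cells, probably injured ones. I could not call this normal uptake or distribution. I would check that I did not mean 100 μg/mL, then test roughly 0.025 to 0.5 mg/mL for a few hours, imaging live with a spectrally separate membrane-integrity dye and a parallel viability assay. Nuclear signal in intact, healthy cells would support the claim.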